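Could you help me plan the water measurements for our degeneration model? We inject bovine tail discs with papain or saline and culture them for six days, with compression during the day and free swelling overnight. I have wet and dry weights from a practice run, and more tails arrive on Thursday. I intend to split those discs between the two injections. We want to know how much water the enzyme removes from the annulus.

Split each tail three ways instead, assigning discs at random to papain, saline or sampling on Thursday itself (day 0). The outer annulus of saline controls can swell in culture, making papain discs look dehydrated while they remain near native hydration. Only the fresh discs tell you which group moved.

Standardize washing, and harvest both cultured groups after overnight recovery. Cut about 50 mg each of outer annulus, inner annulus and nucleus, weigh immediately, and lyophilize to constant mass. Water (%) is 100 × (wet − dry)/wet.

For each region, estimate saline minus day 0, papain minus day 0, and papain minus saline. Account for animal and adjust the confidence intervals for multiple comparisons.

Report dehydration only if papain falls below day 0. If saline rises and papain matches day 0, report that the treated tissue lacked culture-associated swelling. A match requires the whole interval to fit inside a margin you set beforehand. If saline rises and papain falls, report both.

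Evidence for this swelling is limited and labs disagree, so check it first with a fresh-versus-saline pilot.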